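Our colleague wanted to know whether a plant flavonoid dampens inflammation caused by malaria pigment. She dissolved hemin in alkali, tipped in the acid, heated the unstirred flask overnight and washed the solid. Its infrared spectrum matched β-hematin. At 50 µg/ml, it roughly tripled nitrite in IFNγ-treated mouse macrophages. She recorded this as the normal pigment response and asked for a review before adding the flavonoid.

The baseline needs another look. Adding acid quickly without stirring favors clumps of crystallites around 0.1 µm, whose infrared bands match those of parasite-sized crystals. In a mouse macrophage line, expect such material to roughly triple IFNγ-induced nitric oxide, where the same mass of parasite-sized synthetic crystals would double it.

She should remake the powder, stirring 500 mg hemin into 100 ml degassed 0.1 M NaOH for 30 minutes. Still stirring, she should drip in propionic acid over 20 minutes to about pH 4, then leave it unstirred at 70°C for 18 hours. After bicarbonate, water and methanol washes and vacuum drying, scanning electron microscopy should show uniform 0.8–1.0 µm crystals. Running both batches together, and dividing each nitrite value by that for IFNγ alone, will show how much the preparation mattered.

Her original figure does not necessarily exaggerate natural pigment, which carries lipids and can be more stimulatory than acid-precipitated material. That evidence is thin and lacks crystal sizes, so she should compare her new batch with natural pigment at equal heme doses.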